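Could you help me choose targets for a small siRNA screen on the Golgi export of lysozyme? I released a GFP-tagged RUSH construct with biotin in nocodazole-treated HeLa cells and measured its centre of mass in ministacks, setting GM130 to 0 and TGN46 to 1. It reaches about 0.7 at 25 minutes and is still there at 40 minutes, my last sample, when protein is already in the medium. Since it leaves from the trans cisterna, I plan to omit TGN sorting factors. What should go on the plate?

Extend the chase to at least 60 minutes before dropping any targets. Aim for an empty ER with Golgi signal still measurable.

Your reading is Σfᵢxᵢ, the sum of each cargo fraction times its position. RUSH keeps feeding the cis face, so 30% there and 70% in the TGN would also give 0.7. You could be excluding the very machinery you need.

Add galactosyltransferase as a trans marker and see whether lysozyme eventually passes it. Soluble cargo may still appear stalled, so do immunogold electron microscopy at 30 minutes too. Count gold by compartment in more than 15 GM130-oriented stacks, looking for separate cis and TGN peaks.

Then insert a furin site that gives a clear size shift, and blot lysate and medium over time. Mostly intact protein inside and only cleaved protein outside supports TGN passage, although furin also acts beyond the Golgi.

If all three agree, build the screen around TGN export. Results are mixed between labs, so run these checks in your own cells before ordering.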